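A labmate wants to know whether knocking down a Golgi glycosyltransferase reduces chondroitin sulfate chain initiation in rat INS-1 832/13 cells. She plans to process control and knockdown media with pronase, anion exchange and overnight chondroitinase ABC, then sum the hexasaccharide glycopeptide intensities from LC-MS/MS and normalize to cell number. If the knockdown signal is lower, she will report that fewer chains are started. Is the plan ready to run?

The plan cannot yet distinguish fewer chains from less complete digestion. Nucleic acids co-purify in these preparations and can inhibit the lyase, leaving most linkages as octasaccharides that her total excludes. The extent probably depends on nucleic acid load and enzyme dose, so she cannot assume that it cancels between groups.

Both groups need the same cleanup ahead of the lyase. Each 20 µg of glycosaminoglycan gets 20 mU benzonase for 2 hours at 37 °C, buffered with 50 mM Tris-HCl, pH 8.0, plus 1 mM CaCl2 and 2 mM MgCl2. Heat inactivation follows, then 2 minutes at 500 × g. The supernatant is washed with water on a 10 kDa filter in three 5-minute spins at 5000 × g. If the knockdown might shorten chains, she should try a smaller cutoff.

Longer remnants can remain afterward, so her total should include manually verified matches within 15 ppm for six to fourteen sugars, sulfated and sialylated forms included. She should make both changes before drawing any conclusion about initiation.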